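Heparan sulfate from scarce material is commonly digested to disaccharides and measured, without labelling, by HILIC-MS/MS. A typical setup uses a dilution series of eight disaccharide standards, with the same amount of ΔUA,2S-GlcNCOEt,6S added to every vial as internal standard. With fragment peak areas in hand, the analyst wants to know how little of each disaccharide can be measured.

The fragile trisulfated species seems likely to fail first, but begin with ΔUA,2S-GlcNAc,6S, which most resembles the internal standard. The spike stays constant during dilution, so any background it supplies eventually outweighs the analyte. This disaccharide can then need roughly ten times more material than the others. Evidence for that figure is limited and the mechanism is unsettled, so test your own lot and instrument.

1. Before concentrated standards, inject solvent and replicate blanks containing only internal standard. Extract all eight analytes' transitions.
2. Vary the spike. Background that follows it comes from the internal standard.
3. Adopt the smallest spike giving precise areas, at the same concentration throughout.
4. Plot R, the summed analyte fragment area divided by internal standard area, against amount. Include several levels between 0.025 and 0.25 pmol.
5. Estimate detection and quantification limits as 3.3s/slope and 10s/slope, where s is the standard deviation of R in spiked blanks. Confirm both with replicate low standards.

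If the spiked blanks are clean, turn to sulfate loss, adducts, adsorption and matrix suppression.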